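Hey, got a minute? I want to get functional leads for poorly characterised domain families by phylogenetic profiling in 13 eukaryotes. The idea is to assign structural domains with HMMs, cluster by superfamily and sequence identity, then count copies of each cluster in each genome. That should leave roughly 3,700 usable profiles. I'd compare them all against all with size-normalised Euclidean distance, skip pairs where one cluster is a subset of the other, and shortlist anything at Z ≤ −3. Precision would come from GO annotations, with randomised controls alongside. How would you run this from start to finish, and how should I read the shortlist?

Thirteen genomes would give little resolution from presence and absence, but copy numbers carry more information, so this is workable. Related species could make unrelated families look alike, though your GO benchmark will measure how useful the matches remain despite that.

I'd keep one protein per gene, assign domains, resolve overlapping hits, cluster and count. Drop sparse or nearly flat profiles, normalise, and calculate the roughly 6.8 million distances, excluding nested pairs. Convert these to Z scores and apply your cutoff. Then, among pairs with both members annotated, measure how often they share a specific GO process, preferably excluding annotations inferred from the domains themselves. Compare that with random pairs and shuffled profiles at several cutoffs. Use those empirical rates, since the distances won't be normally distributed.

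If precision clearly beats the controls, read the shortlist as ranked leads for involvement in a shared process, with that precision as a rough guide to reliability. Start with unknown families whose several well-annotated partners all point to the same function.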